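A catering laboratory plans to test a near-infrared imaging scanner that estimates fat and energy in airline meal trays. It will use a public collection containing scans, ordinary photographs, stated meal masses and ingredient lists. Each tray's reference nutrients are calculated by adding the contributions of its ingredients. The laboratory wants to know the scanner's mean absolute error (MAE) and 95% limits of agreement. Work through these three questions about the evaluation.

**1. Why could scoring directly against the public values mislead, even if nearly all are right?**

An overstated ingredient weight raises each nutrient total in proportion to that ingredient's content, while the scanner still sees an ordinary meal. If k of n references are too high by a large amount E, MAE rises by about kE/n and residual variance by about kE²/n. Suppose one tray in 400 is overstated by 8,000 kcal. MAE gains only about 20 kcal, but a residual standard deviation of 100 kcal becomes roughly 410 kcal. The limits become about four times as wide.

In the food-photograph benchmark Nutrition5k, gross errors in less than 1% of test dishes widen the limits for mass, energy and fat by up to a factor of ten. The arithmetic holds for any summed reference, though this collection may or may not contain such errors.

**2. What should the laboratory do before scoring?**

It should audit the references without viewing the scanner's predictions. That means sorting each target to find impossible extremes, looking for unusual ingredient weights, and comparing each ingredient sum with the stated meal mass. The ingredient checks matter because a believable mass can sit beside a grossly wrong component.

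It should then correct gross weight errors from independent evidence, such as the tray photograph, and recalculate mass and every nutrient. Disagreement with the scanner is insufficient grounds for an edit, since that tray may just be hard to measure.

**3. How should the results be calculated and presented?**

Score one fixed set of predictions against both versions of the reference. For each, take prediction minus reference, average the absolute differences for MAE, and calculate the limits as the mean difference ± 1.96 standard deviations. The change shows how much the discovered errors matter. Presenting both versions, with the number of altered trays, is a practical way to stay comparable with published work. Judge the scanner on the corrected version.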